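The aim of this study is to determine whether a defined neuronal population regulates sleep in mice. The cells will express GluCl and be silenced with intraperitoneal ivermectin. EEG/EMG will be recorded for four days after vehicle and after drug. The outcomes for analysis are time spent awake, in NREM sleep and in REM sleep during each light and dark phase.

The primary estimate will be (ivermectin − vehicle) in two-subunit mice minus the same difference in β-only controls, tested as the group × treatment interaction. A vehicle comparison alone is insufficient because 10 mg/kg ivermectin can independently increase wakefulness and reduce both sleep states.

Interpretation will require a dose that demonstrably silences the cells while sparing control sleep, with confidence intervals excluding shifts of the size sought. Validation will begin at 5 mg/kg, since 2.5 mg/kg may be inadequate. This narrow window has limited support and will be checked in our animals.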